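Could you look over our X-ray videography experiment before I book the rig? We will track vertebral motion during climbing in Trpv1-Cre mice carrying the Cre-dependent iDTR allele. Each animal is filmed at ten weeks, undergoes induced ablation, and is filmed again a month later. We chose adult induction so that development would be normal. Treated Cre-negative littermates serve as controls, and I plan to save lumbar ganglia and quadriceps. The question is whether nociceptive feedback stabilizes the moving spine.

The most important change is to save trunk tissue too. Some proprioceptors supplying back muscles express Trpv1 embryonically. Your constitutive Cre leaves the receptor switched on in that lineage, so waiting until adulthood does not protect them. Limb proprioceptors follow a different molecular program, and quadriceps could look perfect despite lost feedback from the spine.

Here is the plan I would follow.

1. Before filming, cross the driver to a reporter and measure the labeled fraction of proprioceptors at each level. This estimates the possible loss, which adult TRPV1 staining cannot do.
2. At the endpoint, keep T6-T9 and L3-L4 ganglia apart. Count parvalbumin cells per ganglion, using Runx3 to exclude cutaneous mechanoreceptors. The overall drop is subtype share multiplied by fraction killed. With back types near 60% in the thorax and 10% at L3-L4, losing a third would give drops of about 20% and 3%.
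3. Label erector spinae and quadriceps for VGLUT1 and neurofilament. Record absolute totals of innervated spindles and tendon organs in matched regions.
4. Label thoracic and lumbar cord for VGLUT1 and ChAT. Score boutons on motor neuron somata and proximal dendrites, keeping the median column, which drives the back, separate from the lateral column, which drives the limbs. Lumbar sections let you compare both on one slide.
5. If the counts are unclear, pair parvalbumin with probes for Tox (back), C1ql2 (abdomen), or Gabrg1 plus Efna5 (limb). Try them on adult controls first, because they were validated in embryos and newborns.

Fewer back endings and median column boutons with intact limb counterparts would mean that altered vertebral motion cannot be ascribed to nociception alone. That outcome is not certain, since the lineage evidence comes from young mice and does not establish killing or movement effects. Targeting that depends on current adult Trpv1 expression may avoid the problem.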